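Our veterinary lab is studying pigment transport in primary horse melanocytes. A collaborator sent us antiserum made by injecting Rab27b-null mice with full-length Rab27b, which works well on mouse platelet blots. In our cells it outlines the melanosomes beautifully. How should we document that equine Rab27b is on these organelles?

An antibody image adds together everything the serum binds, so an abundant relative can supply the entire signal when the target is scarce. Melanosomes carry Rab27a, and Rab27b-null mice can raise antibodies recognizing it even though they express it. Measure both proteins in your horse melanocytes by immunoblot, with purified standards and a Rab27b-rich control. Mouse platelets cannot tell you what your cells express. Next, compare identically stained controls and verified knockdowns of each protein. Unless the outlines depend on Rab27b, describe them only as antiserum labeling that could reflect Rab27a.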